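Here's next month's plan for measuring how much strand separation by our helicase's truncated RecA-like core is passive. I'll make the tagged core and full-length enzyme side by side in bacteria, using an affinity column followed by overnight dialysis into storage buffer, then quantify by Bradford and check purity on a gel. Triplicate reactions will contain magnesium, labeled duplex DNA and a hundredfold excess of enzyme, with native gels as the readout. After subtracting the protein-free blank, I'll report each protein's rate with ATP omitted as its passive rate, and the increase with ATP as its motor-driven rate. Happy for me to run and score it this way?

I want to know how much DNA the core separates without fuel, but what I will record is a faster band in a tube to which no ATP was added. That requires the tube to be free of ATP and the band to be an intact strand. The blank covers spontaneous melting, but it contains nothing that arrives with the protein.

Could ATP arrive that way? Both proteins have a nucleotide pocket and come from cells containing millimolar ATP. Dialysis removes free nucleotide well, but tightly bound nucleotide can persist, and neither Bradford nor a protein gel would show it. At a hundredfold excess, just one percent occupancy supplies one ATP per duplex. That is too little for long processive unwinding, and much may have hydrolyzed overnight, but it could matter for a short duplex. The two constructs could also retain different amounts.

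Then there is the band itself. A single affinity step can leave bacterial nucleases at levels invisible on a gel, and the large protein excess delivers them generously. With magnesium present, they need no ATP to trim a duplex until it falls apart or releases a labeled fragment. On a native gel, that can resemble unwinding. Triplicates would reproduce it faithfully, and this seems to me the likelier artifact.

Reannealing and Bradford bias worry me less, since they would mainly change the size of a rate, whereas these contaminants could create one from nothing.

So I would run the experiment, but I would not yet score the ATP-omitted rate as passive. I can't say that either preparation is contaminated, only that this design could not tell. I would check the same reaction products on a denaturing gel, purifying further if the strand is shortened, and include a no-ATP arm pretreated with hexokinase and glucose. Separation that survives ATP depletion and yields full-length strands can reasonably be called passive.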